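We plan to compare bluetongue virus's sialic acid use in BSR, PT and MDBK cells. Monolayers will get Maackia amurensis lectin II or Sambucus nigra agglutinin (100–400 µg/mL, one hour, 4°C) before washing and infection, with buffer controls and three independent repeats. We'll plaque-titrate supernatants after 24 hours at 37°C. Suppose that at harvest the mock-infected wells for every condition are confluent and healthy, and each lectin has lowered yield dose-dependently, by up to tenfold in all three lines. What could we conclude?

I'm picturing each lectin coating its preferred glycans in the cold, with MAL II mainly covering α2,3-linked sialic acids and SNA covering α2,6-linked ones. If the virus uses those sites, fewer cells become infected and the yield falls. What else could produce that pattern?

My first thought is toxicity, since 400 µg/mL is a lot of lectin, and bound lectin can be internalised on warming. But to explain a tenfold drop through lost viability, most of the cells would have to be dead or badly impaired. The exposure is brief, cold and followed by washing, and the matched mock wells are confluent and healthy at harvest. Subtle metabolic effects could contribute a little, but I wouldn't expect them to remove 90% of production. The wash also leaves little free lectin to interfere with the plaque assay, especially after dilution.

Then I wonder how literally to take the linkage preferences. Lectins are bulky and can shield neighbouring molecules, and at high doses they bind weaker ligands too. That matters for fine distinctions, such as ranking the two linkages, because equal doses needn't cover equal fractions of their targets. It does less to undermine the broad reading, since two lectins with different sialic acid preferences both inhibit in a graded way across three lines.

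I'd conclude that masking sialylated glycans reduces productive bluetongue infection in BSR, PT and MDBK cells, supporting a role for both α2,3- and α2,6-linked sialic acids, with no obvious difference between the lines at this resolution. The lower yield is not reasonably explained by cell loss. Reduced attachment or entry is the likeliest cause, although a 24-hour yield doesn't isolate that step or prove direct binding to each linkage, and the remaining yield doesn't by itself demonstrate another receptor.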